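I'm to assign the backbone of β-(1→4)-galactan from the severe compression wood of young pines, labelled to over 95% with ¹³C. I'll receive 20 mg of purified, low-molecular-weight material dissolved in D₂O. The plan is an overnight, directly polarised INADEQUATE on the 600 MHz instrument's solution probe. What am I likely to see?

INADEQUATE is notorious for weak signals, but at this enrichment nearly every carbon has a labelled neighbour.

What makes me pause is using an experiment that needs resolved lines on a polymer from a stiff tissue. Chains trapped in a range of conformations give a range of shifts, and the connections smear together. Inside compression wood, that leaves galactan broad and tangled up with cellulose signals, so I'd need short-mixing spin diffusion and opposite-wood difference slices.

But it takes a wall to do the trapping, and my sample is purified and dissolved. Short chains tumbling in water average their conformations, whichever tissue made them, and there's no cellulose to overlap.

I expect a traceable backbone, from C1 near 105 ppm through C4 near 78 ppm to C6 near 62 ppm, with ordinary carbon–carbon splittings. I'll run the INADEQUATE as planned and assign it pair by pair.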